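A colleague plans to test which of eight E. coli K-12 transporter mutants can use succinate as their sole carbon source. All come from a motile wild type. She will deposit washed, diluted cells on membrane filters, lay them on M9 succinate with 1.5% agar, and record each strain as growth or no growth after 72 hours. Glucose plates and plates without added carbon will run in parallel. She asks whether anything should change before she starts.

Flagella can affect the outline of a colony on a filter even when the agar beneath is hard. Single cells of one motile K-12 strain, at any rate, give asymmetric colonies, while its ΔfliC derivative, which lacks flagellin, gives symmetric ones. That is the reason to prefer a ΔfliC parent when measuring curvature or other features of shape.

Her score sheet records only whether growth occurs. A lopsided colony and a round one both count as growth, so rebuilding nine strains would leave her answers unchanged.

The controls she has chosen address what could mislead her. Glucose shows that each inoculum is alive and can grow on the membrane in minimal medium. The plates without added carbon reveal any growth on reserves or impurities, and the wild type on succinate will show that the test medium works. She should score a mutant as positive when its growth clearly exceeds that on its carbon-free control. The plan should go ahead with the strains she already has.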